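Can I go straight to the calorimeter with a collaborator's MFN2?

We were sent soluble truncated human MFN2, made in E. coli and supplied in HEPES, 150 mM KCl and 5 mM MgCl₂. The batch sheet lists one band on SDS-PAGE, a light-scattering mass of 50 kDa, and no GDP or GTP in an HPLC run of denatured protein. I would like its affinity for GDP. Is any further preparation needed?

**Best answer:** You can go ahead. Extra work is needed when MFN2 has been purified throughout in magnesium and moderate salt, because it then keeps bacterial nucleotide and is largely dimeric. Your HPLC result shows that these sites are vacant, and the mass fits a monomer. Repurifying in high salt without magnesium would gain you nothing, and magnesium belongs in the final buffer anyway.

Load 80 µM protein into the cell and 1–2 mM GDP, in matching buffer, into the syringe. Subtract a GDP-into-buffer blank and fit normally.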